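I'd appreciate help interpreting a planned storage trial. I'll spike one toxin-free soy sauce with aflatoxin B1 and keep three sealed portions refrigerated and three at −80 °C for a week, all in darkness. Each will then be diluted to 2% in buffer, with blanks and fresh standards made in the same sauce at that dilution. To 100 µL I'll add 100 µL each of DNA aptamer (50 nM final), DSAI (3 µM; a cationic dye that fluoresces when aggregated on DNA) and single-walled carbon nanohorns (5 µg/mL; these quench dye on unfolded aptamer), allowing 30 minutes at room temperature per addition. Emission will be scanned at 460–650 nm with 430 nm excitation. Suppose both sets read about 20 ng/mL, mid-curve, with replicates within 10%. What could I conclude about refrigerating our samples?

Assays like this are normally worked out in clear buffer, and they rely on good light transmission and modest ionic strength, since the dye binds DNA electrostatically. Neat soy sauce offers neither. Yours, however, ends up at 0.5% after the additions, so roughly 3 M salt contributes only about 15 mM. Brown pigments may still absorb, fluoresce or coat some nanohorn surface, but your blanks and standards contain the same sauce at the same dilution. To conceal a storage loss, those effects would have to change during one cold week by just enough to offset it, which is unlikely in such a stable product.

Agreement could also mean that both sets lost toxin equally. However, aflatoxin B1 is mainly vulnerable to light, alkali and oxidants, and your sauce is dark, sealed and only mildly acidic. Substantial degradation at −80 °C is implausible, and your fresh standards let you detect any shared handling loss by comparing the result with the nominal spike.

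You could reasonably conclude that a week of sealed, dark refrigeration preserves aflatoxin B1 in this sauce about as well as −80 °C does. Your scatter could hide a difference of roughly 10–15%, but a large loss would show at mid-curve. If 20 ng/mL refers to the 2% dilution, it corresponds to about 1 µg/mL in the sauce, so state that level with your result. Refrigerating comparable samples for up to a week is supported, while longer storage and much lower concentrations remain untested.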